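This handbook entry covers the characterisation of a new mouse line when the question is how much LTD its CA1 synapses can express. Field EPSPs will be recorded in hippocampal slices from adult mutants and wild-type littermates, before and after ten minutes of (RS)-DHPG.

1. Compare 100 µM with 1 mM in a few interleaved slices per genotype. The usual 100 µM is roughly half-maximal in adult rat sagittal dorsal and horizontal ventral slices, but mice may differ.
2. Check for damage and off-target action: fibre volleys should hold, and combined mGlu1 and mGlu5 antagonists should prevent LTD. Otherwise, retest at 300 µM.
3. If both concentrations give similar LTD, keep 100 µM.
4. If the higher gives more, test 0, 10, 30, 100, 300 and 1,000 µM in separate slices, plus 3 mM dorsally. Confirm a plateau and compare fitted maxima.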